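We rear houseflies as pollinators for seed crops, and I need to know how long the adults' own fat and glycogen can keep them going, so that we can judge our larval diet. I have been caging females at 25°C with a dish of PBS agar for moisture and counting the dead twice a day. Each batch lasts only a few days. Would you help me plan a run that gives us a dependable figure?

Your figure could be too low, since fruit flies on PBS can die earlier than their reserves dictate. Evidence is slim and may not transfer to houseflies, so compare PBS, water agar and the holidic fly diet's mineral base. Make that with 2% agar plus, per litre, 3 mL glacial acetic acid, 3 g KH₂PO₄, 1 g NaHCO₃, 250 mg each of CaCl₂·6H₂O and MgSO₄, 25 mg each of FeSO₄·7H₂O and ZnSO₄·7H₂O, 2.5 mg CuSO₄·5H₂O and 1 mg MnCl₂·4H₂O. If minerals prolong life even without the acid's calories, PBS was understating their endurance.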